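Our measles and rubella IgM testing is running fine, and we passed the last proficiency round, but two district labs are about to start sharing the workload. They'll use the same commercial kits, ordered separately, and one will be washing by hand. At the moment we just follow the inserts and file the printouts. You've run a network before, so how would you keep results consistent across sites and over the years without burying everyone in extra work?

I would have all three labs run the same weak positive serum on every plate and enter the result in one shared spreadsheet. Kit controls change with the lot, so they can pass while sensitivity drifts, and some capture kits use artificial controls that pass even if the antigen or detection antibody fails. Buy or pool enough confirmed IgM-positive serum for about two years, one each for measles and rubella, at roughly two to three times the cutoff. Store single-use aliquots centrally at -70 °C or below, and overlap each batch with its replacement.

Have staff log the date, operator, lot, kit control values and the shared control's index, which takes two minutes. Set a mean and SD from about 20 runs at each site, and compare the site means too. Treat a result beyond 2 SD as a warning. Hold and repeat the run if the shared control is beyond 3 SD or fails to read positive, whatever the kit controls show. One named person should review the charts monthly. A shift that follows a lot points to the kit, while a shift at one site on a shared lot points to technique, equipment or storage.

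Since ordering is separate, have each lab check every new lot or delivery before the old stock runs out, using five or six shared sera spanning negative, weak and clear positive. Hand washing is fine if it is done consistently. Put the insert's wash volume, cycles and soak time on a common one-page bench sheet, along with incubation conditions and how to handle equivocals. Rising negative ODs are usually the first sign of poor washing.

Before the districts report, train their staff at your bench and have them test about 20 blinded sera in their own labs, expecting agreement on all clear positives and negatives. Afterwards, retest about ten samples per site each quarter, including positives and equivocals, and enrol both in annual proficiency testing. If agreement falls below 90%, take that site's testing back while you find the cause.

Start saving leftover positive sera now, because finding enough IgM-positive material is usually the hardest part.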